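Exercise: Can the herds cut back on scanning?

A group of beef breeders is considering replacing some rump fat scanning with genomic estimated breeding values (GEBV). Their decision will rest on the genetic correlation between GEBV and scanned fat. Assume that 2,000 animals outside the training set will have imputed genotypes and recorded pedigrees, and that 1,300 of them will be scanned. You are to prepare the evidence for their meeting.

**1. Should your model treat the GEBV as entirely genetic?**

No. An error-free GEBV has an expected heritability of 1 under a correct pedigree, but estimates in beef cattle with these kinds of records can reach down to about 0.4. Setting the residual near zero would rest the scanning decision on an unsafe assumption and conceal any failure of it.

**2. What should you fit?**

Use bivariate REML with pedigree relationships, a mean for GEBV and contemporary group for pre-adjusted fat depth. Estimate the two additive variances, their covariance and both residual variances. Add the residual covariance, because 1,300 animals contribute to both traits. Then calculate GEBV heritability as additive variance / (additive variance + residual variance).

**3. Suppose that heritability were 0.6, with a standard error of 0.05. What would you tell the breeders?**

A substantial part of the GEBV variation is not following the recorded pedigree, although the number does not say why. Present it alongside the genetic correlation, with both standard errors, and recommend examining parentage, sample identity, imputation and relatedness as part of deciding how much scanning to drop.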